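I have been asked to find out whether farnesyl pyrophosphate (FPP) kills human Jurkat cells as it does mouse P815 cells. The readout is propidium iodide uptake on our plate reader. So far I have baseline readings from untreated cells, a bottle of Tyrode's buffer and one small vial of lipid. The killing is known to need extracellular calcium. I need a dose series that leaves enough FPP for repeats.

FPP can precipitate in calcium-containing buffer, so a dose pipetted into Tyrode's may not all reach the cells. I'll wash mine calcium-free, suspend them in saline with dye, and give them FPP for 10 minutes. Only then will I add CaCl₂ to 2 mM and read for an hour. With P815, I'd expect to need roughly 10 µg/mL this way, against 30–60 in Tyrode's, but Jurkat needs its own titration. Precipitation is only the likely explanation for that saving, so I'll also try both addition orders in saline.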